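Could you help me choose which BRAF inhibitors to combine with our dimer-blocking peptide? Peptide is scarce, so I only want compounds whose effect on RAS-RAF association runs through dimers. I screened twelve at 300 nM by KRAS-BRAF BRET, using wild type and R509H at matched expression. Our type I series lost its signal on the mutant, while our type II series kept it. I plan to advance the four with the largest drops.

Hold off on that ranking, because it may select the compounds that bind R509H worst. This mutation can weaken type I binding several-fold while leaving type II binding intact.

1. Measure tracer displacement for all twelve on both purified kinase domains, keeping protein well below the IC50.
2. Calculate Ki = IC50 / (1 + [tracer]/Kd), using each protein's own tracer Kd.
3. Retest weakened binders at correspondingly higher doses.
4. Count a drop only where occupancy is comparable and cellular dimers disappear. Keep the type II series in contention, since it may still dimerize R509H.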